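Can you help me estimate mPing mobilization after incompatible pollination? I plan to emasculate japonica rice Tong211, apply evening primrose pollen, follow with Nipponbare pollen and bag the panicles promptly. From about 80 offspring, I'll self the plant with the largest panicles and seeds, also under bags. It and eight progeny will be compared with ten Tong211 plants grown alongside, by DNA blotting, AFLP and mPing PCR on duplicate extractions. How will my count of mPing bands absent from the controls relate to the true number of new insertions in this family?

The obvious reading is that each mPing band absent from the ten Tong211 controls marks a new insertion. The count would then be a modest underestimate, because some fragments comigrate or escape detection. That requires the family to have inherited all its DNA from Tong211.

Could another cultivar have contributed? Prompt bagging makes stray pollen unlikely, but your protocol itself supplies Nipponbare pollen to emasculated flowers. Evening primrose cannot sire ordinary rice seed, so the offspring should be Tong211 × Nipponbare hybrids. Nipponbare carries roughly 50 mPing copies, and every resolvable copy that Tong211 lacks will look new without having moved. These could easily outnumber real transpositions.

The eight progeny will be an F2 generation, in which both parents' copies segregate. Each Tong211-specific insertion will be missing from about a quarter of them, mimicking excision, and AFLP patterns will vary for the same reason. Large panicles and seeds could reflect hybrid vigour or growing conditions. Duplicate extractions will simply reproduce the inherited bands.

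Add Nipponbare to every assay, ideally sampling the actual parent plants, and confirm parentage with SSR or SNP markers. Count only bands absent from both parents, then sequence their flanks and verify that each site is empty in both. Count an insertion shared by relatives once. To attribute movement to evening primrose pollen, you also need the same cross made without it, with several families chosen in the same way from each treatment, since crossing alone might mobilize mPing.

As designed, your count will probably greatly overestimate new insertions, and it could be substantial even if the true number is zero.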